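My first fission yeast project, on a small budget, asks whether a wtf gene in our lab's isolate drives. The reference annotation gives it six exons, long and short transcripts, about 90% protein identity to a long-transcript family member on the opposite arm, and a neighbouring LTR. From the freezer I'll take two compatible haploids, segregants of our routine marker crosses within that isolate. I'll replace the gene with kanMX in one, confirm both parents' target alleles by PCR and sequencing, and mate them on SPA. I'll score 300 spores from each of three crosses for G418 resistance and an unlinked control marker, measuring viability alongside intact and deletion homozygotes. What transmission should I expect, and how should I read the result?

Six exons and two transcripts suggest an antidote from the long message and a poison from the short one. If so, spores inheriting kanMX should die, leaving G418 resistance well below 50%, with viability falling towards half that of the homozygotes. Nine hundred spores give a margin of about three percentage points, so counting is not my weakness.

A sick deletion or a cassette effect should show in the deletion homozygote, and general segregation trouble in the unlinked marker. The LTR and related genes could misdirect integration, but I am confirming both target alleles.

What I haven't confirmed is the rest of each parent. The relative on the opposite arm makes a long transcript, so it could supply an antidote against my gene's poison. Overall identity of 90% doesn't settle that, since specificity can turn on a short stretch, particularly near the C terminus. Moreover, the annotation describes the reference, while my parents are freezer segregants from marker crosses. These genes change readily by gene conversion and repeat variation, so sharing an isolate name doesn't guarantee sharing that allele. I can't put odds on it, but my homozygote controls would look healthy either way, and three crosses of the same parents would repeat the same bias.

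With a strong driver and no protection, I expect resistance to approach zero. A fully protective, freely recombining allele in one parent would rescue half the deletion spores, giving about 33% resistance and 75% relative viability. In both parents, it would give 50% and normal viability, just like an inactive gene.

So I'll also amplify and sequence the relative in both parents, using unique flanking primers, and then cross as planned, choosing parents that match there if possible. A resistance deficit with corresponding spore death will mean drive. If I get 50%, I'll record only that there is no drive in this background, and repeat with the relative deleted from both parents before calling my gene inactive.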